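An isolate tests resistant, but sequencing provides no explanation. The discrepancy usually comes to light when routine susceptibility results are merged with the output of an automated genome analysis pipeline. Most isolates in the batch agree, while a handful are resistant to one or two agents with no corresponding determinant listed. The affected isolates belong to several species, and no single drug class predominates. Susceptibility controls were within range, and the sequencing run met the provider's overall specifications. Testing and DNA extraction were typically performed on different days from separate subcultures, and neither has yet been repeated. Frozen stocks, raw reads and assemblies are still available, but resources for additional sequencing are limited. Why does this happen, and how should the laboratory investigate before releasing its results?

With several species and drugs involved, the likeliest explanation is resistance that the pipeline doesn't report. Many pipelines mainly detect acquired genes, missing intrinsic resistance, target mutations, porin loss and increased efflux. Tight score cutoffs can hide variants of known genes too. Separate subcultures also allow mixtures, swaps or plasmid loss, which batch controls won't reveal.

Investigate in this order:

- Compare the sequence-based species with the bench identification, then check expected resistance and breakpoints. A species mismatch suggests a swap, mixture or misidentification, while an MIC within one dilution of the breakpoint may reflect ordinary variation.
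- Check each genome for contamination, fragmentation and depth below about 30-fold.
- Run AMRFinderPlus with the organism option where supported, and screen raw reads with ResFinder to recover genes lost during assembly, keeping imperfect matches. If the pipeline uses CARD's RGI, rerun with `--include_loose`, since a few substitutions can drop a gene into the hidden Loose category. Most Loose hits are noise, so look for near-full-length, high-identity matches.
- Streak unresolved isolates from frozen stock, confirm purity and identity, and repeat susceptibility testing by a reference MIC method. Extract DNA from that same culture.

If resistance disappears, test any distinct colony types and check for plasmid loss on selective agar before correcting the result. Reserve resequencing for poor genomes or suspected culture mismatches.

Release the concordant results now, and report reproducible discrepancies as "phenotypically resistant, no known determinant detected", with tool versions and thresholds. If treatment depends on a pending result, issue it provisionally as resistant, since an undetected gene doesn't establish susceptibility.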